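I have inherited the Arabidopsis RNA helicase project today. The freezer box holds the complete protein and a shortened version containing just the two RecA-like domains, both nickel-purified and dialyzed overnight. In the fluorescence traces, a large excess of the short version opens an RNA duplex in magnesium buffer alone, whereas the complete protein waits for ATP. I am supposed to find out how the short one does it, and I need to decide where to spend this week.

I will first read A260/A280 on both stocks against dialysis buffer. About 0.6 means clean protein, while nearly 1 suggests nucleotide or RNA came along. Shared handling guarantees nothing, since a trimmed motor might hold fuel that its parent loses. Next I'll redialyze until the ratio settles, then compare old and new material at matched concentrations, with and without ATP. If opening now requires ATP, retained nucleotide is my leading explanation. Precedent is slim, so I need that direct test. RNases and passive melting get my attention if activity outlasts depletion.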